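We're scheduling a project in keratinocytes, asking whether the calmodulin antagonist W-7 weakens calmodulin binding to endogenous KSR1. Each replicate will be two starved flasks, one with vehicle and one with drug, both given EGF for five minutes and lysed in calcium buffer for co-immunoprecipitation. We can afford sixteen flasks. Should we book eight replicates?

All eight would measure the inhibitor only after stimulation. Where a stimulus ejects a binding partner, an inhibitor of that event leaves extra complex behind, and no amount of repetition distinguishes this from tighter binding at rest.

In fibroblasts overexpressing KSR1, EGF quickly ejects calmodulin, and the antagonist CGS9343B prevents it with resting binding unchanged. The excess survives immunoprecipitation. With your cells, drug and expression level this is only a suspicion, but you could spend every flask on an increase you can't interpret.

Spend four on EGF alone, at 0, 1, 5 and 10 minutes, to learn the direction and timing of any change. Use the other twelve for three independent sets of vehicle and W-7, each resting and stimulated. Normalize calmodulin to precipitated KSR1. If W-7 blocks release, resting values should match, and the fall after EGF should shrink or vanish with drug.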